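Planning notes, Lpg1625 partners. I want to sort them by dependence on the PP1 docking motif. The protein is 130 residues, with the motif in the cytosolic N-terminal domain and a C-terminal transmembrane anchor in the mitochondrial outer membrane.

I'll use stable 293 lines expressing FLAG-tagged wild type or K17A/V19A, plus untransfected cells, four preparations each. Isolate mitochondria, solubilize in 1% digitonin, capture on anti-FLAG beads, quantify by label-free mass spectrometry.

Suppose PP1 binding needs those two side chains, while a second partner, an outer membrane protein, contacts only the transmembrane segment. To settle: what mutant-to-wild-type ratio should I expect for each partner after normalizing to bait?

Let's draw the protein with residues 17 and 19 near one end, in the cytosol, and the membrane anchor roughly a hundred residues away at the other. We have changed the PP1 contact and left the second partner's binding surface intact.

Could we also have sent the mutant to the wrong place? Tail-anchored proteins are targeted mainly by their transmembrane segment and its flanking charges, and we have touched neither. Two distant alanines are unlikely to matter. We also isolate mitochondria first and normalize to recovered bait, so a modest drop in delivery or expression largely cancels. To mislead us, much of the recovered mutant would have to come from aggregates or contaminating membranes, and we have little reason to expect that.

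We should also consider how we count the bait. K17A removes a tryptic cleavage site, so peptides covering that region will differ, which could matter in such a small protein. We avoid this by quantifying only peptides shared by both versions. With broadly similar expression in the two lines, partner recovery per bait should then be comparable.

So we expect a mutant-to-wild-type ratio near zero for PP1 and near one for the transmembrane partner. In practice, PP1 should fall to about the untransfected background, so its measured ratio will be small, or an upper bound if it goes undetected. The second partner should stay equally enriched in both lines, which also supports correct targeting of the mutant.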